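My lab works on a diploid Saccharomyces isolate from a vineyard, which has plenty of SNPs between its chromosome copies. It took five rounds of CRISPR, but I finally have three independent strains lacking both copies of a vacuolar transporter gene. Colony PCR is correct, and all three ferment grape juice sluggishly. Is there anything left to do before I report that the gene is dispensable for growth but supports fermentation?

Yes, find out whether those SNPs are still there. Cutting can trigger loss of heterozygosity (LOH), and a damaging deletion may let only cells with a favorable homozygous region form colonies. Either would repeat across independent strains, so their agreement cannot settle survival or causation. How often this happens is unclear, so check your own material.

Get genome sequences for the three mutants, the culture you transformed, and controls from the same protocol, including one-copy deletions. At each position heterozygous in the starting culture, divide alternate reads by all reads and plot the result across the genome. Blocks near 0 or 1 instead of 0.5 are LOH. Look carefully beside the transporter gene. Then use 2 × window depth / median nuclear depth, in roughly 500-base windows, to see whether a chromosome copy has gone.

Blocks that are just as common in controls implicate CRISPR, whereas a haplotype fixed only in the mutants suggests selection.

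Otherwise unchanged genomes justify "dispensable under these conditions". If every mutant has a large block, test viability by repressing a covering copy in a confirmed heterozygous strain and sequencing survivors, and ferment each mutant alongside its own complemented derivative.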